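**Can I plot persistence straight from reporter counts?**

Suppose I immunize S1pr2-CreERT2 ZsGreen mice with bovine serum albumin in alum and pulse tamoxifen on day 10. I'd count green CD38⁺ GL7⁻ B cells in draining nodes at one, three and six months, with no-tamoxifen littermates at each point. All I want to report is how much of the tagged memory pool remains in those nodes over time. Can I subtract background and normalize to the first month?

A hurried write-up would go wrong if it renamed your curve "persistence of germinal center-derived memory." S1pr2-CreERT2 tags activated B cells too, and after protein immunization the tagged memory can include cells with little recent division that may have bypassed the germinal center. Different groups get different results on this, which is why people making claims about ancestry should check their own tagged cells.

Your question makes no such claim. You are following a pool defined by its tag, and a green memory cell belongs to that pool whichever route it took. The littermates already account for labeling that occurs without tamoxifen. You need no additional stains, sequencing or crosses, and narrowing the gate would discard cells you mean to follow.

So yes, go ahead. At each time point, subtract the mean green memory count in the no-tamoxifen littermates from each treated mouse's count. Divide by the mean corrected count at one month, and plot the result as the relative size of the tagged memory pool in draining nodes.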